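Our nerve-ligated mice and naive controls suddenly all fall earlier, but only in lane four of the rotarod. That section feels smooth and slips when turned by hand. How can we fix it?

The lane four sleeve or drum has probably come loose from the shaft, and its surface may also be worn or greasy. Either would make both groups fall early.

1. Unplug the unit, hold the shaft still, and draw a line across the drum and its hub. If the marks separate when you twist gently, it's loose.
2. Tighten the set screw or retaining collar, seating the screw on the shaft's flat if there is one. Use removable threadlocker if it keeps backing out. Replace a cracked hub or stretched sleeve.
3. Scrub the surface with mild detergent and a soft brush, rinse, and dry. Avoid alcohol on acrylic or rubber parts.
4. If it still feels smoother than its neighbors, order a replacement drum or rod. Don't sand or tape one lane, because that changes its grip and diameter.
5. Check that it keeps pace with the other lanes from 4 to 40 rpm under light finger drag, then rotate a few trained naive mice through all lanes to confirm similar latencies.

Until then, leave lane four empty and balance the groups across the others. Plot past latencies by lane and date to find when the fault began, and exclude lane four trials from that point for both groups. If you replace the whole rod, take new baselines, since fresh ridges may grip better.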